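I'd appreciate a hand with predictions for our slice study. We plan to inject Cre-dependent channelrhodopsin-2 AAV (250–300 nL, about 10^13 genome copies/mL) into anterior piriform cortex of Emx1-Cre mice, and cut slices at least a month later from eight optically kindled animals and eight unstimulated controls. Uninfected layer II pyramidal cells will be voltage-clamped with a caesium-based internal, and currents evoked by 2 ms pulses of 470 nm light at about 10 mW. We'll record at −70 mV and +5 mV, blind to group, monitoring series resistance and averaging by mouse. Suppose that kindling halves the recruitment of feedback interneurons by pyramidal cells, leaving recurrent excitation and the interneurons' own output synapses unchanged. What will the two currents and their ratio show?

If I missed the loss of inhibition despite stable recordings, I would first suspect that light was driving interneurons directly, adding a current that bypassed recruitment. That would require substantial opsin expression in GABAergic cells. Emx1-Cre targets the cortical excitatory lineage, and Cre-independent leak should be slight, so I think this unlikely. Glutamate receptor blockers should abolish the outward current, which would be an easy confirmation.

Next I would suspect variable expression or a pulse strong enough to saturate recruitment. Expression affects both currents, so their ratio within each cell removes much of that variation. Saturation could hide a small change in interneuron excitability, but if recruitment really is halved under this stimulus, the recording will register it.

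At −70 mV, near chloride reversal, I therefore expect a short-latency inward excitatory current of similar size in both groups. At +5 mV, near the excitatory reversal potential, I expect an outward disynaptic inhibitory current, starting a few milliseconds later and roughly half as large after kindling. The excitation-to-inhibition ratio should roughly double, or equivalently the inhibition-to-excitation ratio should halve. These currents alone would show weaker feedback inhibition, without distinguishing reduced recruitment from weaker interneuron output.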